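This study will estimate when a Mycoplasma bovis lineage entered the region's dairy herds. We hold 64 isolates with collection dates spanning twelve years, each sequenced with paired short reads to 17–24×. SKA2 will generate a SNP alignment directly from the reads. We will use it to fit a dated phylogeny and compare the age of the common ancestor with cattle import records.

At about 20×, genuine k-mers are often seen fewer than five times, which is SKA2's default minimum. Losses accumulate across isolates and can remove most variable sites, shortening branches and undermining the dates. Before fitting any clock, we will therefore run `ska cov` at our chosen k, including the least-covered samples. The trough between the error and coverage peaks, expected near 3, will set `--min-count` for `ska build`. This should retain roughly 90% of SNPs. We will repeat the dating at adjacent thresholds and report depth and threshold with every estimate.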